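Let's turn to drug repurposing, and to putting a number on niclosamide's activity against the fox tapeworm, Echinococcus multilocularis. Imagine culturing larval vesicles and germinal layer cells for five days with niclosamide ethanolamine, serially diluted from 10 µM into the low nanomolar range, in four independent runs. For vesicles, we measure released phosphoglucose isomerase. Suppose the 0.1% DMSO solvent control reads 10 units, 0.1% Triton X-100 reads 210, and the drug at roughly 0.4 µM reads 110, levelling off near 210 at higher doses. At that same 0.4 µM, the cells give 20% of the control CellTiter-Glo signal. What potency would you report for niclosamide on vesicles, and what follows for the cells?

We first put the vesicle readings on their scale. The solvent gives 10 and Triton gives 210, so the window is 200 units. A reading of 110 is (110 − 10)/200, or 50% of detergent release. Because the drug also levels off near 210, half of its own maximum and half of the Triton response fall at the same concentration.

Could the ethanolamine be responsible, given that the DMSO control lacks it? The salt is one-to-one, so we add 0.4 µM ethanolamine at the midpoint and 10 µM at most. Ethanolamine is an ordinary phospholipid precursor, added to some culture media at tens of micromolar. Damage from its alkalinity or accumulation as a weak base would generally need millimolar levels, roughly a thousand times our midpoint or more. It is not a credible explanation for this curve.

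Then we consider what the cell assay measures. CellTiter-Glo reports ATP, and niclosamide is a mitochondrial uncoupler, so the signal could fall through less ATP per cell as well as through fewer cells. After five days, depletion, arrested growth and death may all contribute. That prevents us from saying that exactly 80% of the cells died, but all three are real drug activity.

We would report a vesicle EC50 of about 0.4 µM for phosphoglucose isomerase release after five days with niclosamide ethanolamine, taking the final estimate and interval from the four fitted runs. At that concentration, the germinal layer cells have already lost 80% of their ATP signal, so, given a normal monotonic response, their IC50 lies below 0.4 µM. The cells are thus more sensitive by their assay than the vesicles are by theirs. One point cannot tell us by how much, so we take that number from the full cell dilution series.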